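How many things change when you change one residue? Take the energy sensor AMPK, made in bacteria. Replace a particular cysteine and you also lose a phosphate that steadies its drug-binding pocket, possibly because oxidation of that cysteine drives self-phosphorylation. A working enzyme can then look deaf to drugs.

Or take a bacterial kinase that controls polysaccharide production. You swap its tail tyrosines for phenylalanine to prevent phosphorylation, yet it can behave as though phosphorylated, probably because you also broke a contact between subunits. Each time, the discarded piece had a second duty. Now try a membrane problem.

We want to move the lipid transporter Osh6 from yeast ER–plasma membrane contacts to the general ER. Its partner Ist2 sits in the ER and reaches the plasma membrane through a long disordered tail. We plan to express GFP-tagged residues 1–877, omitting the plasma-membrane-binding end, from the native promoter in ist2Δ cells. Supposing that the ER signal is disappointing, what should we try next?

Our cysteine, or our tyrosine, is that terminal anchor. We remove it to release Ist2, but something else may depend on it. Those enzymes cannot tell you what, because the chemistry is unrelated. You have to know that this truncation can mislocalize and appear to aggregate, and that a prenylation anchor rescues it. The tail seems to need holding at both ends. You could blame Osh6's new address for defects caused by losing usable Ist2.

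Labs differ on this, so first image several transformants against full-length protein and an ER marker. If puncta recur, don't count on dimmer colonies. Prenylation won't serve either, since it restores tethering. Instead, pilot an untested alternative: graft the Osh6-binding region, residues 704–761, onto a well-behaved ER resident, with 23 or 40 spacer residues. Look for a nuclear ring, and confirm that Osh6 joins it only when the binding site is intact.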